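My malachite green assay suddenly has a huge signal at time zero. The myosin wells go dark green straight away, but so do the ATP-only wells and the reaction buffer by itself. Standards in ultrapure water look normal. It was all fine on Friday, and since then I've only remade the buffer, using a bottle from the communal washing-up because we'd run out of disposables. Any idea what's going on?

Your new buffer is almost certainly contaminated with phosphate, probably from detergent or leftover PBS in that bottle. Buffer alone turning green means you needn't blame the myosin or ATP, and the normal standards clear the reagent and water. Tens of micromolar phosphate is enough for a strong color.

1. Swirl a little ultrapure water in another bottle from the same wash and test it. Green implicates the washing-up, although a negative doesn't clear your particular bottle.
2. Test each buffer ingredient at its working concentration, including the water you used, in case you picked up a wrong or contaminated stock.
3. Remake the buffer in new plastic, such as 50 mL conical tubes. If you must use glass, rinse it with 1 M HCl and then thoroughly with ultrapure water.
4. Test the buffer before and after adjusting the pH. The pH 7 calibration standard is usually phosphate, so a poorly rinsed electrode is the other likely source. If that's responsible, measure pH on a small portion and discard it.

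Once the buffer reads close to water, run your standards in it and check an ATP-only blank before using any myosin. Replace any ATP or myosin dilutions made with the bad batch, and keep a bottle for this assay that never goes into the communal wash.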